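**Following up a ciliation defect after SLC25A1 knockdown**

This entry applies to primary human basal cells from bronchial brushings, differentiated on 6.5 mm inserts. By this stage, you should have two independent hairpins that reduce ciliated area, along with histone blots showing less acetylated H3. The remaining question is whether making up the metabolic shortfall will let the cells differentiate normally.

1. Express SLC13A5 in the knockdown cells, because they otherwise admit little citrate.
2. Grow them with and without citrate, and confirm uptake. This refills the route through ACLY while controlling for the transporter.
3. Measure ciliated area and FOXJ1 mRNA after three weeks, since total acetyl-CoA does not establish rescue. Expect some of the loss to remain.
4. Do not substitute ACSS2 plus acetate. Although the enzyme increases acetyl-CoA, the combination tends to suppress ciliation further here. Test it separately, and do not treat its failure as excluding an acetyl-CoA mechanism.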